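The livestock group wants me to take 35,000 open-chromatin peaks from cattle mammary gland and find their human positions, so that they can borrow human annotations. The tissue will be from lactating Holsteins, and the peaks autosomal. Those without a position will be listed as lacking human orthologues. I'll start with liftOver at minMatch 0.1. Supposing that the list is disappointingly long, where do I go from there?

That list would turn "this method saw nothing" into "nothing exists". Between distant sequences, what a method sees depends on how it seeds matches and which it throws away, so some of its blanks are of its own making.

That happens with human–mouse chains, and I suspect it will with cattle–human chains too. If so, the list would overstate what is missing from humans, and the group would lose usable annotations. I can't carry over a correction factor from another species pair.

The check is to give the same peaks to an independently built multispecies alignment. I'll choose an EPO mammal set containing both species, match the assemblies, and accept peaks with at least one base aligned to a human base. Then I'll count those placed by both sources, each alone and neither, since similar totals could conceal different misses. If the chains are incomplete, I should find EPO-only peaks lying between the expected genes. Only peaks that fail in both will stay on the list, headed "not alignable by either method".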